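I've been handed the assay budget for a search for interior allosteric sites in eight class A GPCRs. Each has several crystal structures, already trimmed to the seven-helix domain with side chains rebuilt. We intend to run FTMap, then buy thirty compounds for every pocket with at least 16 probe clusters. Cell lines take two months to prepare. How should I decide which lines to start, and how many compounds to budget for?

Most people would worry about probes collecting on fusion partners, but the trimming has dealt with that.

My totals, though, all depend on a fixed pass mark applied before any experiment. If one kind of true case routinely scores low, such a mark removes that kind selectively, and later planning inherits the gap. Metabolite software does this when its intensity filter keeps main ions but drops the weak companions needed to work out a mass.

Our weak companions are the allosteric pockets themselves. I should expect roughly 40% of real ones to fail, probably partly because orthosteric and lipid sites absorb probes. I'd budget too little, and might never start the line for a perfectly good receptor.

The 16-cluster rule is for soluble proteins. Inside GPCRs, potent ligands bind where the main hot spot has only 7 to 13. So I'll run FTMap and FTSite on every structure, keeping pockets that make either top three at least once. For the remainder, I'll sum hot spots within about 5 Å in the same cavity and rerank. After setting aside orthosteric and lipid sites, I'll budget thirty compounds per surviving candidate and start a line for each receptor that has one.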